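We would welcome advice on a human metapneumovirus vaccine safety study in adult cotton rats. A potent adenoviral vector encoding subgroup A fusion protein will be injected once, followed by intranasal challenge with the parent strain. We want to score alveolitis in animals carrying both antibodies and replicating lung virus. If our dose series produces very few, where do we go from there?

Your design relies on a middle ground between no response and full protection. A strong defence aimed at exactly the right target may leave almost none, so that each subject simply falls to one side or the other.

Your series could then yield infected seronegative rats and protected seropositive ones, leaving the safety question unanswered however many you add.

This is established for a related virus, RSV. After A2-based Ad26 prefusion F vaccination, increasing the A2 inoculum tenfold scarcely infects seropositive lungs and tends to worsen alveolitis in controls too. The useful animals come from B Wash 18537 at the usual 10⁵ pfu combined with just 2×10⁵ to 6×10⁵ vaccine particles. Neither change suffices alone.

Whether metapneumovirus follows suit needs checking, particularly as its fusion protein is well conserved between subgroups. Pilot a subgroup B isolate at its ordinary inoculum, with vaccine doses two- to threefold apart around the point where three quarters seroconvert. If the approach transfers, you should find lung virus in a useful share of seropositive rats. Use that share to calculate your group size.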